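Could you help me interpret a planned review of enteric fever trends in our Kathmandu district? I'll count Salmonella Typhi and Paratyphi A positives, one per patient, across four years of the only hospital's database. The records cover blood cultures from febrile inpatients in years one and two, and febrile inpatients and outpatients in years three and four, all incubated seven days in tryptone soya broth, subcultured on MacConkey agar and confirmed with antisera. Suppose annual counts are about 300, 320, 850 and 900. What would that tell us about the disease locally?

Your counts rise from about 310 to 875 a year, or 2.8-fold, but almost all of that arrives just as outpatients enter the records. Within each period the increase is only 6 to 7%, comparable to counting noise of roughly 17 to 30 cases a year.

Could outpatients supply the extra 565 cases? They would need to contribute about 1.8 positives for every inpatient positive, or 65% of the total. Most enteric fever is managed without admission, so that is entirely plausible. As a rough illustration, at a 10% yield it would take about 15 outpatient cultures a day. A real epidemic would instead have to nearly triple incidence, coincide with the recording change and then level off. Being the only hospital doesn't protect you, because the share of its patients you count has changed.

Blood culture also misses perhaps 40 to 50% of cases, more after antibiotics, and many people never attend. With unchanged laboratory methods, those losses mainly depress the totals and are unlikely to explain the step.

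These figures would show that both organisms' combined burden is substantial and persistent, but they would not show that disease has increased. The likeliest explanation is wider case capture. Compare inpatients alone across all four years, by serovar, alongside cultures performed, positivity and catchment population, checking that admission practice and bed capacity didn't change or cap the counts. Inpatient positives staying near 300 would support stable hospitalised disease. Report outpatients separately for years three and four, and if you can't separate them, compare only within each two-year period.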